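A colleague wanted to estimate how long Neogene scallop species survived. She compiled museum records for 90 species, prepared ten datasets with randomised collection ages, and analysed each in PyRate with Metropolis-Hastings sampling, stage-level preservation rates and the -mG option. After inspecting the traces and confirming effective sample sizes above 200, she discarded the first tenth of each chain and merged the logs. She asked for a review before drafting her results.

Reading the traces, checking effective sample sizes and merging logs is standard practice, and its weakness is that those diagnostics describe only where a chain has been. This becomes serious when a very large dataset is analysed with Gibbs sampling plus -mG, the Gamma model of preservation differences among lineages. Apparently stable replicates can then sit at widely separated preservation rates, and merging passes the disagreement off as dating uncertainty. The remedy there is to rerun without -mG.

I checked whether that applies to the scallops, and it does not. Her runs used Metropolis-Hastings throughout, so there was no Gibbs sampling of origination and extinction times to interact with the Gamma model. A dataset that converges under her sampler can retain -mG, and variation in preservation among scallop species is well worth modelling.

My review therefore requests no change of model or sampler. She should include the customary plot of the replicates side by side, calculate durations as origination age minus extinction age in each posterior sample, and write them up with credible intervals.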